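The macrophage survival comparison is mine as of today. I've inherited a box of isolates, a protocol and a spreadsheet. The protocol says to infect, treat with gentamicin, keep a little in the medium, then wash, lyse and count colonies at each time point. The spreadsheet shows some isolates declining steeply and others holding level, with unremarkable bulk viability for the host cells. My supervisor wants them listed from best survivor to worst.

Where could the missing bacteria have gone? Some were presumably killed inside, but any that got out alive died in the medium, and this spreadsheet can't separate the two. The viability column doesn't settle it, since a handful of dying macrophages could spill bacteria unnoticed.

So I need to catch them alive. I'll rerun it, washing twice and withdrawing gentamicin for just the final two hours of each time point. I'll plate the last wash for stragglers, then at harvest the full supernatant for S and the matching lysate for L.

Could they divide in those two hours and fool me? Possibly, and an OD reading might not show it at such low numbers. I'll incubate each isolate's supernatant without macrophages, count colonies at intervals, and trim the window if they increase.

My list will use L over baseline, with S/(S+L) next to every entry. A steep decline with substantial release gets marked as undetermined. If release proves small and even across isolates and times, I can keep the conventional order.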